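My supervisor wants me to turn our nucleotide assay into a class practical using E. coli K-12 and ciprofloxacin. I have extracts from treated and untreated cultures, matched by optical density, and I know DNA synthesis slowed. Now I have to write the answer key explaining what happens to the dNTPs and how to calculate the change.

I should count intact cells and measure NTPs before calculating anything. Ciprofloxacin targets topoisomerases and spares ribonucleotide reductase, so I expect unused dNTPs to build up, perhaps mainly the pyrimidines. Matching optical density could hide that, since dead, emptied cells still scatter light.

If NTPs per intact cell hold steady, I will divide each treated dNTP/total NTP ratio by its control ratio. Otherwise, I will compare dNTPs per intact cell, because rising NTPs would mimic shortage. Published patterns disagree, so I will check all four in our strain first.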